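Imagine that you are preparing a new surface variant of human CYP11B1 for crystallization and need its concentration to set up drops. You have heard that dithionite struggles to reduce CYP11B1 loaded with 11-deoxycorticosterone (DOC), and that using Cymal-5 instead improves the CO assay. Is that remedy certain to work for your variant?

**What does the swap achieve?** DOC-saturated enzyme reduces only partly and can be undercounted. Substrate-free enzyme given 5 mM Cymal-5, dithionite and CO forms more complex, and wild type converts completely.

**Is clean conversion assured here?** No. Improvement is reasonable to expect, but a surface variant can also form inactive P420. Inspect absolute spectra for the 448 nm complex, unreduced enzyme near 392 nm and P420 near 420 nm.

**Which concentration should guide the drops?** Read unreduced enzyme with 400 µM DOC at 1 cm, confirming its 392 nm peak. Use A393 / 0.096, in µM, until a cleanly converted CO sample agrees.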